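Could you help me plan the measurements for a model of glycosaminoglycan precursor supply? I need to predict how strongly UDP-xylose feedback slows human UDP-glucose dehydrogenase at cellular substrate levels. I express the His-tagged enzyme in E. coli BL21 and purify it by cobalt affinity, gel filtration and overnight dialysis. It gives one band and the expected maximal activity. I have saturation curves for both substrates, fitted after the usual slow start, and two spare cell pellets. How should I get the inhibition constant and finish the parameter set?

Start with a spare pellet, because your existing curves probably describe partly inhibited enzyme. Most subunits leave E. coli carrying UDP-4-keto-xylose, a UDP-xylose mimic that stabilizes the inactive hexamer and survives high salt, gel filtration and dialysis. It causes your slow start and can roughly double the apparent Km for UDP-glucose and raise that for NAD+ tenfold or more. Maximal turnover barely changes, so your checks would miss it.

Load the cobalt column and run each wash to baseline. Phosphate here means 50 mM Na/K phosphate, pH 7.8.

1. Wash with phosphate containing 300 mM NaCl and 5 mM imidazole, then phosphate with 1 M NaCl, then phosphate with 10% glycerol.
2. Remove the inhibitor with **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**, until the 260 nm peak has passed. Prepare about 20 column volumes as a first guess. Omit glycerol, which complexes borate and lowers the pH.
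3. Elute with phosphate containing 300 mM imidazole, and dialyze.
4. Scan an imidazole-free aliquot at about 7 mg/mL. Boil it for one minute, cool, centrifuge and scan the supernatant. For a 1 cm path, molar nucleotide is supernatant A262/9,820, and molar subunits are (original A280 − supernatant A280)/50,600. Extend the borate wash unless their ratio approaches zero.
5. Follow 340 nm, preferably by stopped flow, with 100 nM enzyme, 5 mM NAD+ and 400 µM UDP-glucose at pH 7.5 and 25 °C. There should be no lag, and five minutes of preincubation with 1 µM UDP-xylose should restore one.
6. Remeasure both substrate curves. Mild negative cooperativity for NAD+ should remain.
7. Collect at least three UDP-glucose saturation curves at different UDP-xylose concentrations, taking rates after any lag and before 10% depletion. Fit them globally to the Hill equation with apparent Km = Km(1 + [I]/Ki), letting the Hill coefficient vary between curves.

Expect a Ki of roughly 0.4 µM, and put only the new constants into your model.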